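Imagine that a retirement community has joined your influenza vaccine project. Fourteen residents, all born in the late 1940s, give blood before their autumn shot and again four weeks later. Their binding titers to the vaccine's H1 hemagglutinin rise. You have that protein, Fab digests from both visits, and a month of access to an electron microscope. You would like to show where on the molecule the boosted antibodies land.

Notice that these people met H1 some sixty years before the current lineage began circulating in humans. Much of their response may be recall. A memory B cell grips with many receptors at once, so even a poorly matched vaccine can activate it. Your assay asks a single Fab to hold on throughout purification. With an off-rate of 0.001 per second and no rebinding, only about a sixth of complexes last half an hour, however much Fab you started with. A boosted antibody could thus be invisible on the vaccine protein and obvious on a childhood strain.

So begin by making a panel. Alongside the vaccine trimer, express H1 ectodomains from around 1950, the early 1980s and the late 1990s. Then put both visits on every antigen, each in its own tube, because stain will not tell you which strain is which. Please do not economize on the early visit. These residents already have antibodies to old strains, and only the baseline tells you what changed.

At the bench, combine about 500 micrograms of digest with 10 micrograms of antigen for 16 to 20 hours at room temperature. Run size exclusion, then stain promptly at about 20 micrograms per milliliter, always with the same delay. Gather 100,000 to 400,000 particles per complex. Side views give you occupancy, and three-dimensional classification separates neighboring epitopes.

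Now compare visits within each antigen. Your answer is every site that emerged or grew on any of them. Remember that counts are not titers, and that a blank site is merely undetected.

Finally, the evidence here is sparse, and loss during purification is a plausible but unproven cause. Check sites unique to old strains by competition on paired sera. If you can isolate a matching monoclonal, measure its Fab kinetics on both proteins. Weak but real vaccine binding supports recall, and you can try imaging it with a threefold molar excess of Fab, a one-hour incubation and no column.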